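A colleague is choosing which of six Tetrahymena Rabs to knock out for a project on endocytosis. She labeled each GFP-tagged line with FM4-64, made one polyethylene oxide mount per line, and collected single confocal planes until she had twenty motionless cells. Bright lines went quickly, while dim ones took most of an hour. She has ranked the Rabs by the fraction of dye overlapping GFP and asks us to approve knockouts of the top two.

FM4-64 in immobilized Tetrahymena can accumulate in apparent multivesicular phagosomes as well as endosomes, and more cells contain these bodies as a mount ages, especially in polyethylene oxide. Her ranking may therefore partly reflect how long each slide took. A Rab absent from bodies holding a third of the dye would lose a third of its score, while one present on them could gain. The evidence is only descriptive, so she should plot her own scores against mounting time.

I would postpone the knockouts. Her saved planes can reveal affected cells but may miss bodies at other depths. She should use a pilot slide to fix a time limit and rejection criterion, then reimage all six lines on fresh mounts at matched times after labeling. With green switched off, she should focus through each cell and accept only those with few or no large, stained, vesicle-filled bodies. Normal food vacuoles and posterior endosome clumps are no reason for rejection.

She can then rank the accepted cells' scores, report each line's rejection rate, and choose her targets.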